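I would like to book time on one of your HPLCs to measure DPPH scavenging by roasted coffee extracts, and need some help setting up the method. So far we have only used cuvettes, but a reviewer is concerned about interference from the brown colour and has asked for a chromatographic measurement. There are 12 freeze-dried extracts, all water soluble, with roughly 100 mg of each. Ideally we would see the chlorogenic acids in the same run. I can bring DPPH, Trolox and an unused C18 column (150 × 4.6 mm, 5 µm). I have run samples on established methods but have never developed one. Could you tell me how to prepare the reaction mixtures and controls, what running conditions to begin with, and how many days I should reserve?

Reserve four days: one for setup, two for samples and one for repeats. Your column is suitable. You'll measure the remaining DPPH at 517 nm, separated from the brown material, and chlorogenic acids at 325 nm, so book a diode array instrument.

Use much more DPPH than in cuvettes, because water-rich gradients can consume the radical and even erase its peak. Start at 2.5 mM final, but check this on your system by injecting DPPH alone at 0.5 to 3 mM. Work where the area ratio of radical to reduced form (the earlier peak, at 330 nm) has levelled off, without saturating the detector.

1. Prepare 3 mM DPPH in methanol daily (about 59 mg in 50 mL), wrapped in foil.
2. Dissolve extracts in water at 10 mg/mL. Try one at 0.4 to 8 mg/mL to find a concentration consuming 30 to 70% of the DPPH.
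3. Mix 200 µL of sample with 1 mL of DPPH, leave for 30 minutes in the dark and pass through a 0.45 µm PTFE filter into an amber vial. Prepare three reactions per extract.
4. For the control, replace the sample with water, repeating it every six injections. Run each extract with methanol instead of DPPH too, which checks colour interference and shows the unreacted chlorogenic acids.
5. Treat Trolox standards of 0.75 to 5.5 mM like samples, matching the final methanol content. Bring 5-caffeoylquinic acid as well, to identify and quantify the main peak.
6. Start at 1 mL/min and 30 °C with 20 µL injections, using water and acetonitrile without acid, which can degrade DPPH. Run from 5 to 30% acetonitrile over 15 minutes, reach 85% at 18, hold until 26, then re-equilibrate at 5% until 34. DPPH should elute during the hold.
7. Calculate the percentage loss of DPPH area against neighbouring controls and convert it to Trolox equivalents.

Stagger the reactions to match the injections, because coffee keeps reacting in the autosampler. Expect about 75 injections, with the extract blanks running overnight. If the autosampler can't do timed mixing, add two days.

If early peaks split, inject 5 µL, as the methanol is the likely cause, and repeat the DPPH concentration check. If chlorogenic acids tail or elute too early, run the extract blanks separately with 0.1% formic acid. If the ratio never levels off or control areas vary by more than about 5%, measure DPPH separately with unacidified 80% methanol, which also gives much shorter runs.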